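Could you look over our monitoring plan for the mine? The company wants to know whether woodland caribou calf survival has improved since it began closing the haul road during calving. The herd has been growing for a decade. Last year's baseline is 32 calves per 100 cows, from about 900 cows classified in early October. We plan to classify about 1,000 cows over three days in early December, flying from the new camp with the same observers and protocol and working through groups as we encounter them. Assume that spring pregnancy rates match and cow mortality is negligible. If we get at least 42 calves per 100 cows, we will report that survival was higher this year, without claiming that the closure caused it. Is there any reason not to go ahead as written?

The later date is the first thing to consider. With matching pregnancy rates and negligible cow mortality, two more months of calf deaths can only lower the true ratio. That could hide an improvement, but could not create one. Mistaking larger December calves for adults would also lower it, and a decade of herd growth does not itself inflate a per-cow measure.

Could chance produce the difference? Treating cows as independent, its standard error is √(0.32 × 0.68/900 + 0.42 × 0.58/1,000) ≈ 0.022, against a gap of 0.10. Similarity within groups will widen that, but even doubling it leaves reasonable evidence.

Those arguments all assume that both samples represent the herd. Early October falls in the rut, when cows with and without calves are comparatively well mixed. By December, caribou have generally moved into winter groups, and cows with calves may use different areas from those without. Working outward from a new camp until you reach 1,000 cows could therefore sample a calf-rich part of the range. For example, two equal halves of the herd at 42 and 22 average (42 + 22)/2 = 32, so you could meet your threshold with no improvement at all.

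I don't know that your herd separates this way, but nothing in the plan excludes it. Keeping the same observers would not remove that bias, and neither would declining to credit the closure.

I would therefore move the survey to early October and spread the flights across the whole rutting range, matching last year's coverage regardless of where the camp is. I cannot predict the ratio, but if that survey gave at least 42, I would be fairly confident in reporting higher survival to autumn. The December plan as written would establish only a higher ratio among the groups you encountered.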